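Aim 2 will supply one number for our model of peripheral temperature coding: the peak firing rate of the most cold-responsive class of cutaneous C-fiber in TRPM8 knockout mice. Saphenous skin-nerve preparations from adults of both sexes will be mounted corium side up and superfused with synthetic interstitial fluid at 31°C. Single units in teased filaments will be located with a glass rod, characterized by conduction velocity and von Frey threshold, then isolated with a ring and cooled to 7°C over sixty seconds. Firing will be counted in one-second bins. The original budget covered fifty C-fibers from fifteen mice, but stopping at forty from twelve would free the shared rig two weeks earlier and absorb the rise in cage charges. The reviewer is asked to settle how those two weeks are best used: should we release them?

Going from fifty fibers to forty raises a standard error by only about 12%, and going from fifteen mice to twelve does the same. That makes stopping attractive. Our number comes from one class, however. If we assume it makes up a tenth of the sample, we are choosing between four fibers and five, so ten more collected the same way would barely help.

That comparison leaves out which fibers can enter the sample. We find units with a glass rod, so we only cool those that respond to pressure. In normal mice, the most vigorous cold responders are often mechanically insensitive. Many depend on TRPM8, so the knockout might remove the problem, but some cold sensitivity survives without TRPM8, and nothing here shows that it survives only in mechanosensitive fibers. Because we want the most responsive class, even a rare one could set the answer. If it fired twice as fast as our best sampled class, we would report half the true value, however many fibers we collected.

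Could the stimulus or binning matter as much? Cooling averages 0.4°C per second, so one-second bins follow the ramp adequately. They smooth brief bursts, but that simply defines the rate we report. Neither excludes a class by its mechanical sensitivity as the search does.

Can three mice tell us anything? Ten more unselected units would miss a class of 10% prevalence about 35% of the time. Searching with cold lets us screen many more axons in multiunit filaments and spend recording time only on responders. Finding none would not prove absence, but a few vigorous units could change the model's input.

We should keep the two weeks, stop the glass rod series at forty, and use the last three mice for a cold search, identifying units electrically and applying the same ramp after recovery at 31°C. I am confident that the sampling gap is real, though whether it hides a faster class remains open.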